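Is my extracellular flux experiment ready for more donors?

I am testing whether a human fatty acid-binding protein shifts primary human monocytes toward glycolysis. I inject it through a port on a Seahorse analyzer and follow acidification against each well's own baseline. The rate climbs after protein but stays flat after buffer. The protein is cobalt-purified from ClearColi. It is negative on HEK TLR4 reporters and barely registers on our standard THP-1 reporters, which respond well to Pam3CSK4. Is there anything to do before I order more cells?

Yes, clean the protein with polymyxin B resin and retest it on a CD14-rich reporter line. Monocytes increase glycolysis when they sense bacterial products, and a baseline cannot separate your protein from something injected along with it.

Neither of your checks settles this. ClearColi's lipid IVA does not trigger human TLR4, but other stimulants can copurify, most likely lipoproteins acting on TLR2. Standard THP-1 reporters can detect Pam3CSK4 readily while responding poorly to this material, probably because they have too little CD14. Your primary monocytes have plenty. Although polymyxin is sold for endotoxin removal, it can take out much of this activity too.

1. Dialyze against 150 mM NaCl, phosphate-buffered to pH 7.4. Adjust to 1 mg/ml and keep an untreated tube.
2. Measure out 200 µl of resin for each milligram of protein and give it two washes in endotoxin-free PBS.
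3. Tumble them together for 8 hours at room temperature. Start small to check stability and yield, since the procedure has not been validated across proteins.
4. Separate off the beads, sterile-filter, determine the new concentration, and freeze in portions.
5. Obtain THP-1 NF-κB fluorescent reporters engineered with additional TLR4, MD2 and CD14. Do not substitute your current line.
6. Expose 50,000 cells in 100 µl to dilutions of treated and untreated protein that bracket your final concentration in the flux well. Match the concentrations so that poor recovery does not look like success. Run buffer, ultrapure LPS and Pam3CSK4 alongside.
7. After 24 hours, measure fluorescence in viable cells. Treated protein at your dose should match buffer. Otherwise, repeat with new resin or move to mammalian expression.

When you return to the analyzer, inject an empty-vector preparation taken through the same steps, or confirm the effect with mammalian-made protein. The resin may leave some activity behind, so you need that comparison before expanding to more donors.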